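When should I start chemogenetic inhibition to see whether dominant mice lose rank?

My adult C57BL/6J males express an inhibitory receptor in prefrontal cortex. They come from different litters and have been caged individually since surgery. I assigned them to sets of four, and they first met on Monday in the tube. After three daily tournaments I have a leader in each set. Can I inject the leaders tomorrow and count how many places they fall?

Wait, because your leaders may well fall without any drug. Unfamiliar males that meet only in the tube tend to keep reversing outcomes over about a week. The quick settling you may expect comes from cagemates, which already have relationships. A short tube contest probably supplies too little territorial interaction to create one. Build the baseline as follows.

1. Confirm that each set is matched within two weeks of age and about two grams. Males should have been alone for five to seven days, and should stay singly housed.

2. Stage resident-intruder encounters, which is the step that matters most. Under dim red light, each pair spends 30 to 60 minutes in one male's home cage and, on another occasion, in the other's. That makes n(n−1) encounters, or twelve per set over about six days.

3. Time fleeing, avoidance, curling up and upright fending in both opponents. Compute A/(A+B) from their defensive durations. A high value predicts a low tube rank for male A better than raw duration does. Do not choose leaders by attacks or small weight differences.

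4. Resume tube tournaments for at least seven days, with two round robins daily and the order reversed in the second.

5. Track Elo ratings, which move most after upsets. Score stability between rounds from zero, when all ranks change, to one, when none do. Count each pair's consecutive repeated outcomes, resetting to zero at a reversal and capping at four. Compare both measures with simulated contests in which winners repeat half the time.

6. Inject only after ranks beat chance and remain unchanged for at least four round robins. Include vehicle controls. Expect the top male to be steadiest, without assuming the same of the bottom one.

The evidence is from one laboratory and others have had mixed results, so measure your own baseline reversals. To attribute any settling to the encounters rather than practice, add a time-matched tube-only group.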